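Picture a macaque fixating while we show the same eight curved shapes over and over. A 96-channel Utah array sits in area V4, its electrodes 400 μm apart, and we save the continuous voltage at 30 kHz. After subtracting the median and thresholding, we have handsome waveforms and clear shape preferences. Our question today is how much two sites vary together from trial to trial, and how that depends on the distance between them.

Electrodes hundreds of micrometres apart share background voltage, and the median removes only the part common to the whole array. What remains can carry several channels over threshold at once, even when waveforms look fine. If a fraction c of events are shared artifacts and counts are Poisson-like, you observe roughly c + (1 − c)r, where r is the true correlation. Ten percent contamination nearly doubles a correlation of 0.1.

So first, for every pair, find the fraction of crossings coinciding within ±0.5 ms. Chance is the partner's rate times 1 ms, or 4% at 40 spikes per second. If the excess is widespread, discarding a few channels won't help.

The remedy is to whiten across channels before detecting anything. High-pass at 300 Hz with a third-order Butterworth filter, forward and backward. Drop dead channels, subtract the median, and call the result X. Decompose its channel covariance as C = EΛEᵀ and build W = E(Λ + εI)^(−1/2)Eᵀ, with ε just big enough to stabilize tiny eigenvalues. This is ZCA whitening, which keeps each output tied to its electrode.

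Now comes the step to remember. That covariance included spikes, and we want it to describe the background. Mark everything beyond 3σ in WX, exclude those moments from X, and estimate C again. Rebuild W and apply it to all of X.

Detect negative crossings starting at 6σ of the whitened background, align each to its minimum, and inspect the waveforms. Reject deflections beyond 20σ, and keep the lower of any two minima within 0.2 ms.

Finally, plot coincidences and correlations against distance, before and after. Excess coincidences should mostly disappear while rates and waveforms survive. If rates fall, compare at matched rates, since losing spikes also lowers correlations. This check matters because the supporting evidence is thin and qualitative. Remember too that whitening could distort real submillisecond synchrony, and that drift and multiunit pooling can still raise correlations.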